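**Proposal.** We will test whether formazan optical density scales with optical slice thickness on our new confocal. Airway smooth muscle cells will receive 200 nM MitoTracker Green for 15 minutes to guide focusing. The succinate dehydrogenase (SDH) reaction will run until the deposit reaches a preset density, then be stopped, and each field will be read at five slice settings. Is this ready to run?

**Review.** You are staining an organelle and then relying on its enzyme, and probes can change the activity of what they mark. Indeed, this loading lowers maximal SDH activity in these cells, despite washing and an artificial electron carrier. Anyone seeking native activity and volume in one cell should use matrix-targeted GFP, which has no detectable effect on the rate, although its volume readings are higher.

To mislead you, however, the inhibition would have to enter your result. You are comparing readings of one finished deposit under different optical settings. A slower enzyme merely takes longer to reach your preset density, and has no bearing on how that deposit's reading varies with slice thickness. Keep the dye and run the calibration as written.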